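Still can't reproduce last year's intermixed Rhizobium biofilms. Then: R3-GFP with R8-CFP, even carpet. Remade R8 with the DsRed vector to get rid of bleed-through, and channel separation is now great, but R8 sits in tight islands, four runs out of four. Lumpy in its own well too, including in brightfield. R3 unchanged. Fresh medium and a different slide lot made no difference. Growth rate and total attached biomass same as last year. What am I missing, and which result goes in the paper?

The new R8 strain is almost certainly what changed, and my first suspect is the DsRed construct. A reporter construct can make one isolate aggregate while leaving another unchanged, and matching growth and total biomass don't show that it's neutral. The original DsRed is a tetramer that tends to aggregate and can stress cells, but the protein needn't be the cause. Lumps in brightfield monoculture show that the effect needs neither R3 nor fluorescence imaging.

The next possibility is that you picked a clone with a mutation affecting exopolysaccharide or motility. A different vector backbone or selection antibiotic could also be responsible. Finally, R8 might naturally clump, with last year's CFP strain being the odd one out.

One brightfield experiment should separate these. Grow untagged R8 from the original freezer stock alongside the old R8-CFP, your current red clone, three independent new DsRed clones and an empty-vector control if available. Leave antibiotics out of the assay, apart from a duplicate well of the current clone. If all the red clones clump and the controls don't, blame the DsRed construct. If only your current clone does, replace it. Clumping with the empty vector implicates the backbone or its resistance marker, and clumping only under selection implicates the antibiotic. If the parent clumps too, last year's carpet is the suspect result.

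If it is the construct, put a monomeric red such as mCherry or mScarlet-I into the backbone and promoter you used for CFP. Even these constructs may cause clumping, so make both isolates in both green and red, and image several clones of each alone against the parent before choosing a pair. R8-GFP with a red R3 may work where the reverse doesn't. You can also return to R8-CFP and handle the bleed-through with sequential scanning and linear unmixing against single-strain controls. Recheck last year's images either way, because bleed-through can exaggerate intermixing.

Neither result should go in as the isolates' natural behaviour yet. Publish the one obtained with tagged strains that behave like their untagged parents, confirmed by swapping colours if all four versions pass, and mention the construct effect in the methods. I expect that will be the carpet. Adding an untagged R3 and R8 mixture to the same run will show whether it forms without any labels.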